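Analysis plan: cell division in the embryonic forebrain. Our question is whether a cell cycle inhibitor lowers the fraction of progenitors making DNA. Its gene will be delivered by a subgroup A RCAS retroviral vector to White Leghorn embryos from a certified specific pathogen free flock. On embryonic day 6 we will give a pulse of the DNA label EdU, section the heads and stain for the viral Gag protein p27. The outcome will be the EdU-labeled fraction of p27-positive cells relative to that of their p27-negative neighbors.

No ratio will be calculated until the flock has been screened. In some certified White Leghorn flocks, uninjected embryonic heads stain for Gag at day 6, sometimes across broad areas of brain. Such cells would enter our infected group without carrying the inhibitor, diluting a real effect or passing off a regional difference in division as one.

We will stain every fifth 10 μm forebrain cryosection from about eight uninjected day 6 embryos with rabbit anti-p27 at 1:1000, alongside infected and secondary-only controls. Two or three embryos would be too few, since flockmates can differ.

If all are negative and the controls work, p27 will define the groups for patterns that recur across injected embryos. Uninjected controls will continue, and each new flock will be screened. Because eight embryos miss a one-in-ten background about 40% of the time, small or one-off patches will need independent confirmation.

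If any embryo stains, we will classify cells with chicken anti-RSV A antiserum at 1:5000, after verifying that it labels known infected tissue and leaves Gag-positive patches in uninjected embryos unlabeled.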